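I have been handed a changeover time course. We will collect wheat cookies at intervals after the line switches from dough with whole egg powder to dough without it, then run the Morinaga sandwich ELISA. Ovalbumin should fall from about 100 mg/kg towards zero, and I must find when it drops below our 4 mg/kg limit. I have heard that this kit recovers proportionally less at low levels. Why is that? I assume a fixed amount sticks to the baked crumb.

My sticking idea is only a guess, because the cause is unknown. I should not build a correction on it by adding a constant to each reading.

The effect itself is established for this kit in these cookies. I can expect about four fifths recovery early in the series and little over a third once the content reaches a few mg/kg. If I applied the early factor throughout, the tail would show about half its true content, and I would declare the changeover complete too soon.

I can deal with that without knowing the mechanism. I will add diluted egg powder premix to our dough to make references at 2, 4 and 8 mg/kg, plus an egg-free blank. Each true concentration will be the ovalbumin mass added divided by the finished cookie mass. They will get the production bake and be extracted alongside the timed samples.

I will hold the borderline output until those are measured, then set the release point where samples consistently read below the 4 mg/kg reference by more than the measurement uncertainty.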